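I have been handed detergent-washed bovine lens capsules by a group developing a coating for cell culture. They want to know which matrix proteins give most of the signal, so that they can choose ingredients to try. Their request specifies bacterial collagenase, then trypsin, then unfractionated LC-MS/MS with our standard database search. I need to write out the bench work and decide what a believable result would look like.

Above all, I must dissolve the capsules completely and analyze the whole digest, including the collagenase supernatant. Handled this way, collagen IV should not be written off. It would be easy to predict a minor hit, because a tryptic search misses the helical fragments that collagenase makes. But a few intense peptides can give a large area despite poor coverage. These probably come from the collagenase-resistant NC1 domains, although that explanation is untested.

1. I will suspend the washed material in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL and incubate for 24 hours at 37°C. These amounts suit retinal vessel membranes from two eyes, so I will try a small piece of capsule first.
2. I will reduce, alkylate and digest overnight with trypsin in the same tube. I cannot count on either enzyme alone, and I will confirm by centrifugation and microscopy that nothing insoluble remains.
3. I will desalt everything, measure the peptide yield and inject 2 µg in triplicate.
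4. I will search with trypsin specificity and quantify by peptide peak area.
5. I will calculate each share as 100 × protein area / total matrix protein area, leaving out cellular contaminants because they vary widely. I will list single chains and family totals.
6. I will check whether collagen IV is prominent and α1 is about twice α2, taking tolerances from my replicates. If collagen IV is weak, I will examine solubilization and NC1 peptide signals first. A missing minor chain would not establish an unusual trimer.

In human retinal vessels, collagen IV gives roughly an eighth to a fifth of matrix signal. That guide rests on little evidence and may not transfer to lens capsules, so my first digests must establish our own range. I will also tell the group that signal shares are not a coating recipe by mass, since true collagen content may still be underestimated.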